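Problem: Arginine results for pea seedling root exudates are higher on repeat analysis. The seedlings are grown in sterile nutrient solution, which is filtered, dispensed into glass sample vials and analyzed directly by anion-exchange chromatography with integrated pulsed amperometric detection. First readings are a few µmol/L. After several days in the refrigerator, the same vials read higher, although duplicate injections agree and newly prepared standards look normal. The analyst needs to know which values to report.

Likely cause: The vials are adding signal. Arginine passes through this column almost unretained, and unwashed glass yields a peak in nearly the same place, probably from something released by its surface. This outweighs any adsorptive loss. Allow for about half a µmol/L on filling and roughly 2–3 µmol/L after a week in the cold. Agreement between injections cannot reveal the overlap, and new standards have had no time to accumulate it. Even the first readings may be high.

Confirm it: Fill unused vials from the same box with pure water, along with some polypropylene vials. Analyze them fresh and after the longest sample storage time, at the same temperature. A growing peak in glass implicates the container. Do this locally, because the sizes above are based on sparse evidence and the substance is unknown.

Judge the existing values: Convert the blank for the relevant storage time into apparent arginine, b. Estimate the true in-vial concentration C as the reading minus b. The bias is about 100 × b/C percent, and it is below 5% only if C exceeds 20b. Dilute exudates will often fail on both dates.

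Fix it: Collect again, using polypropylene for exudates, standards and blanks. A small, constant negative signal can occur. Transferring old samples will not remove what they have already picked up. Where glass is essential, soak it for 12 hours in detergent, rinse well with pure water and dry at 80 °C. This clears fresh blanks, but stored ones still need testing.

Verify the fix: Work within a checked range, for example 1.5–30 µmol/L fitted with a quadratic, and reinject standards regularly because the electrode loses response within days. Analyze unused nutrient solution alone and at three spike levels, looking for 90–110% recovery. Investigate any peak in that solution by an independent separation, and do not treat it as a fixed background.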